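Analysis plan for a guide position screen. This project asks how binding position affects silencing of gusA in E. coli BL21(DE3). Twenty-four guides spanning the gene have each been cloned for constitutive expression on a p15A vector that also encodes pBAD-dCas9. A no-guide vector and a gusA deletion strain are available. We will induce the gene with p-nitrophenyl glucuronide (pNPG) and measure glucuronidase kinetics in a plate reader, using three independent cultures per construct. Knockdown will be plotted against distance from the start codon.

Culture condition. Arabinose will be withheld by default. We expect background dCas9 expression to give the best guides approximately 100-fold knockdown. The usual 0.2% would suppress GusA regardless of guide, probably by catabolite repression, flattening the position curve even with an arabinose-matched reference.

Measurement. Overnight cultures diluted 1:50 will grow for three hours at 37°C in selective LB with 1 mM pNPG and no sugar supplement. After washing and an OD600 reading, cells will be permeabilized with SDS and chloroform, since these guides also repress the downstream transporter. Hydrolysis of 1 mM pNPG will be followed at 405 nm. Units equal 1000 × linear absorbance change per minute / (cell volume in mL × OD600). Knockdown equals pNPG-induced no-guide units divided by guide units.

Decision rule. The full screen will proceed once a pilot confirms that pNPG increases no-guide activity about 100-fold and that likely strong guides approach the level seen without pNPG. The deletion will define background. If all guides repress poorly, arabinose will be introduced in very small increments. Since no safe dose is established, any concentration that lowers no-guide activity will be excluded.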